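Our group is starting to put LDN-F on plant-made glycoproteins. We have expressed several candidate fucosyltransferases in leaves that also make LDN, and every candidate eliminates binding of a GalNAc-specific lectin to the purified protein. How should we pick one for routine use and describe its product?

Pick by measured products, because the lectin also ignores antennae that lack GalNAc altogether. Expect mostly LDN-F from schistosome FucTD or FucTE, but limited LDN-F and plenty of fucosylated terminal GlcNAc from hybrid FucT9a. Those expectations rest on one carrier and host.

For each candidate, compare mass spectra of PNGase A-released glycans before and after a joint β-N-acetylglucosaminidase and β-N-acetylhexosaminidase digest. Among resistant glycans with matching cores, single LDN-F is 203 Da heavier than fucosylated GlcNAc. Divide each intensity by the digested sample's glycan total, and state both shares.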